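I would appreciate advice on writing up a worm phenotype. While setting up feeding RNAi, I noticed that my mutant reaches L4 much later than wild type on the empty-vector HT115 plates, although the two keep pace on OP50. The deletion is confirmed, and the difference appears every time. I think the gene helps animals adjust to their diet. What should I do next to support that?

This pattern arises when a food exposes a weakness anywhere in the genome, so repeating it cannot implicate your gene. In RB2355, a background copper-importer mutation causes little trouble on OP50 and severe delay on HT115 without RNAi.

Establish several outcrossed homozygous lines and obtain a separately generated null. Measure time to mid-L4 beside wild type on both foods, starting from bleached eggs to keep the HT115 pure. Even 1% OP50 can obscure the difference. If the new null grows normally, suspect your stock's background. If both alleles lag and restoring your gene rescues them, your interpretation holds.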